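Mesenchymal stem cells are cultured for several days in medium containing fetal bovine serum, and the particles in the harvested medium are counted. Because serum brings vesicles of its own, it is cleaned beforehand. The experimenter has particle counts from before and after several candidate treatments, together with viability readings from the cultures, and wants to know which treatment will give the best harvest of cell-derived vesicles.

The cells must live on this serum for days, so its treatment affects production as well as background.

Write the harvested count as H = B + qNt, where B is background, q is net release per cell per day, N is average cell number and t is days. Yield is H − B, and H/B indicates purity. A good treatment must therefore lower B while sparing N.

Ultrafiltration at 100 kDa lowers B but removes most protein, including growth factors. N can then fall behind, even in 10% serum, while viability stays normal. Polyethylene glycol (PEG) lowers B similarly and spares about half the protein. Dividing percent particles removed by percent protein lost gives roughly two for PEG and one for ultrafiltration.

Accordingly, mix four volumes of serum with one of sterile 50% w/v PEG 6000, hold overnight at 4°C, and centrifuge for 30 minutes at 1,500 × g. Use the sterile-filtered supernatant at 5%.

This recipe has had little independent testing, so check N against untreated serum at matched dilution, and measure B in identically processed cell-free medium.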